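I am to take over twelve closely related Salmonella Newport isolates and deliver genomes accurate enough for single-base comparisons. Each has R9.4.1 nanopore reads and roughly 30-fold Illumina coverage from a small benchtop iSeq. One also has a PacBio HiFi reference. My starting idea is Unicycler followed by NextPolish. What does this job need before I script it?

Long-read polishing with medaka pays off only when the short-read polisher afterwards repairs the damage it does. With deep Illumina coverage, Unicycler assemblies of related Newport isolates from R9.4.1 reads pick up a couple of thousand errors from medaka, yet end several times cleaner after NextPolish than they would without it.

My 30-fold is far below the roughly 80-fold that supports this, so I can't assume the repair will be complete. Omitting medaka could waste accuracy, while including it could leave damage behind.

I'll use the HiFi isolate to choose. I'll run medaka once on a copy of its assembly, selecting our basecaller's model, then put both that copy and the untouched assembly through four NextPolish rounds. MUMmer will show where the final sequences differ, and well-supported parts of the reference will tell me which is right. Should most sites prove unjudgeable, I'll mask them when comparing isolates.

Then I'll add up the errors. A draw or a loss keeps medaka out of my script, and a win at most sites puts it in.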